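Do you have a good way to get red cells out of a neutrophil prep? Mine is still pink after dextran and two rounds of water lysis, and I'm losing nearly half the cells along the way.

I'd add a density gradient and lyse only once, since repeated water lysis is probably causing much of your loss.

1. Mix fresh blood 1:1 with 3% dextran in saline and let it settle for 20 to 30 minutes.
2. Spin the upper layer over Ficoll at 400 g for 30 minutes at room temperature, brake off.
3. Remove all supernatant and loosen the pellet fully, because leftover liquid and clumps protect red cells.
4. Add 10 mL of cold 0.2% NaCl for 30 seconds, then 10 mL of 1.6% NaCl.
5. Wash at 250 g in calcium- and magnesium-free buffer, using polypropylene tubes.

A faintly pink pellet is fine for most flow assays if you gate on CD66b. If you need it cleaner, use immunomagnetic negative selection directly from whole blood.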